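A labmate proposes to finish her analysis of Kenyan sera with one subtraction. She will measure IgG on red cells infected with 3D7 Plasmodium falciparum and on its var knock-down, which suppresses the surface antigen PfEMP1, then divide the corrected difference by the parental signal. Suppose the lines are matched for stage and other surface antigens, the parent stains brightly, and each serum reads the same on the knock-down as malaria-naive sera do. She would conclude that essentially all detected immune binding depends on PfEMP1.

Her calculation is sound. Baseline choice matters when the knock-down retains immune binding. In 3D7 with Kenyan sera, that remainder is about twice what is left after deleting SBP1, a PfEMP1 trafficking protein, so the two references give different shares. Here, however, the knock-down already sits at the naive level. Its corrected signal is zero, leaving no immune binding for another baseline to remove. She should do the subtraction as planned and report that essentially all detected immune binding depends on PfEMP1.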